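Dear Mira,

Seeing few silenced seedlings, a hasty reader would decide that bottle gourd seeds needed more of the bacteria carrying the gene-silencing vector. Yet in a day-long soak, the density customary for leaves works far worse than a dilute suspension, possibly because overload stresses the seedlings. Generally, a treatment that delivers a benefit can reduce it once the dose passes a peak. Keep that in mind for your proposal.

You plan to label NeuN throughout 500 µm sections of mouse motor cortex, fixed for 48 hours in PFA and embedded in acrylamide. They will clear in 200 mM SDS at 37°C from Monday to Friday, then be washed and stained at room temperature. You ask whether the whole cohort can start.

I'd wait. Your four days of detergent correspond to the dense suspension, and deeply labeled neurons to the silenced seedlings, though only the pattern is shared. You might get a dim center, blame poor access, and clear longer still.

Under your conditions, NeuN labeling can improve from the first day to the second and then reach less deeply by the third, probably because epitopes are damaged. Not every lab finds this, so run a pilot. Take sections from three mice out of SDS on Tuesday, Wednesday, Thursday and Friday. Stain each for 18–24 hours, image with identical settings, and compare brightness and half-maximum depth. Adopt whichever time labels best, probably Wednesday's, even if Friday's tissue is clearer.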